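Can a benchmark be trusted when the organism's past changes? The yeast promoter ADH2 drives strong expression in cells raised on ethanol. It is weak in minimal-medium cultures that reach ethanol by exhausting glucose, possibly because protein synthesis is then limited.

Similarly, predatory bugs recently fed rich food take far fewer inferior prey than bugs that never get anything else, even when no alternative is on offer. They probably live on reserves. In each case, present conditions alone predict badly.

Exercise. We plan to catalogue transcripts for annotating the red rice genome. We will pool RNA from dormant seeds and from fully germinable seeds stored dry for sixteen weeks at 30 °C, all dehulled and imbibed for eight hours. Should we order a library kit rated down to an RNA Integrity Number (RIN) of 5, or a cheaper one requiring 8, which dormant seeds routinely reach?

Solution. Imbibition is the common present, like the ethanol or the prey, while storage is the differing past, like the glucose or the rich meal. Borrowing the dormant benchmark could leave the germinable seeds unusable and their distinctive transcripts uncatalogued.

The direction and size are particular to the seeds. This afterripening lowers red rice RIN by about two units, to 6–7, probably partly by damaging RNA. Full germinability is no assurance, and early imbibition brings no recovery. Confirm the gap with a pilot of both lots, then use the tolerant kit, since selecting for high RIN would also select for dormancy.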